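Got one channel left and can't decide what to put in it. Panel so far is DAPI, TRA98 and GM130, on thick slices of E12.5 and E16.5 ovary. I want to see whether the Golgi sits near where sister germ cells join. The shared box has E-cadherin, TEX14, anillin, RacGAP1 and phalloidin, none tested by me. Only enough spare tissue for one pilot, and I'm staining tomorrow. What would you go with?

I'd go with RacGAP1. It marks the bridges between sister germ cells at both ages, giving you a discrete point to measure Golgi distance from. TEX14 builds up after bridges form, so it can miss roughly half at E12.5 and skew that age toward mature ones. Check the hosts tonight: TRA98 is rat and GM130 is often mouse, so a rabbit RacGAP1 would fit, with highly cross-adsorbed secondaries.

RacGAP1 also labels ordinary midbodies and remnants, so confirm in 3D that each ring lies between two germ cells. TEX14 is my second choice if the hosts clash or RacGAP1 fails, but report those results as TEX14-positive bridges. Anillin also labels dividing cells, making it harder to read at E12.5. E-cadherin and phalloidin show cell contacts but won't tell you which neighbors are sisters.

For the pilot, include both ages and, if available, a scrap of adult testis as a positive control. Use the supplier's dilution, or 1:200 if none is given, with 0.3 to 0.5% Triton and two nights at 4°C. Put RacGAP1 in 568 or 647, away from green autofluorescence, and keep one slice without primaries. If GM130 is mouse, that slice also reveals background from endogenous IgG.

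Take confocal stacks at 63x with steps of about 0.3 µm, looking for rings or dots around a micron across. TRA98 is nuclear, so assigning each Golgi to its cell will take care. Measure in 3D and compare with randomly rotated Golgi positions around the same nucleus, because in so little cytoplasm everything looks close.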